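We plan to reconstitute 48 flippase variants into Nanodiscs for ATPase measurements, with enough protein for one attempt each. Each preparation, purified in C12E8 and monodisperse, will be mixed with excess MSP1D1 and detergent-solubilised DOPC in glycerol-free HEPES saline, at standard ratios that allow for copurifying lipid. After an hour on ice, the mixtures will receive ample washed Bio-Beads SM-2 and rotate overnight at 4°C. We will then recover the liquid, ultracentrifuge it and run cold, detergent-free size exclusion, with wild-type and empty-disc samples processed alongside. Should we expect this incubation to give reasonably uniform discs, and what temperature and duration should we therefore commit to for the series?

I need the lipid to be fluid while detergent leaves, and the protein to survive until the discs close. Assembly is often done near the lipid's transition temperature, but DOPC melts at around −17°C, so it is comfortably fluid both on ice and at 4°C. The warmer incubations used for DMPC or DPPC have no bearing here.

Detergent removal is my more serious question. C12E8 has a low critical micelle concentration, roughly 0.1 mM, and adsorption slows in the cold. That would matter for dialysis or a brief treatment with few beads. Here I have ample SM-2, which binds C12E8 well, with continuous mixing overnight. I expect that to take the mixtures through disc formation, and I see no stated reason to anticipate a stalled population of mixed micelles.

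Could the variants experience different assembly conditions? They may bring different amounts of detergent and lipid, but excess bead capacity absorbs the former and the ratios allow for the latter. The empty discs lack the protein's detergent load, so they are a somewhat easier test, but wild type covers that difference. Excess MSP1D1 favours one flippase per disc, and a typical flippase transmembrane domain should fit within a disc about 10 nm across. There is also no glycerol to interfere with assembly.

The variants probably do differ in stability. Warming would speed detergent removal, but it could preferentially inactivate marginal mutants while wild type looked healthy, turning a handling loss into an apparent catalytic defect. Staying cold limits that bias. The starting material is monodisperse, and ultracentrifugation and size exclusion will remove aggregates and show any poorly assembled preparation.

I expect reasonably uniform discs, and the risk from incomplete cold assembly looks smaller than the risk from warming irreplaceable protein. I will commit the series as planned to an hour on ice followed by about 16 hours with beads at 4°C.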